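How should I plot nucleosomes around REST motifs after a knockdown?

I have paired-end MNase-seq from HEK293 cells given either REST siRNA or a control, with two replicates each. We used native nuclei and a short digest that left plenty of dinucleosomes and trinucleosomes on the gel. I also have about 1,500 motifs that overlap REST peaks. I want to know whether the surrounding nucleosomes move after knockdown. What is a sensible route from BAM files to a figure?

Your most important choice is fragment length. It is tempting to call everything from 130 to 200 bp a nucleosome and look for REST below 100 bp. With a digest like yours, though, bound sites can produce pieces of roughly 122–137 bp, and sometimes longer ones. Your control could show an apparent nucleosome on the motif that is really the REST complex, and knockdown would seem to evict it.

1. Split each BAM into 162–188 bp for neighbouring nucleosomes and 122–137 bp for the central particle. Leave 138–161 bp out. Discarding 147 bp reads feels wrong, but many of your nucleosomes still carry linker and will appear in the longer set.

2. In the control, draw fragment length against midpoint distance from the motif. Adjust the long set's minimum until it clears the central cloud but preserves the neighbours. A whole-library histogram will not help, as your sites supply too few reads.

3. Provided digestion is similar, fix those limits for every sample. Tally each set's midpoints in 10 bp bins, take a three-bin running average, and divide by the regional mean. Read the curves as positioning, since this scaling removes absolute occupancy.

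4. Look for a short-fragment peak over bound motifs and a long-fragment dip between arrays. Do not call the dip nucleosome-free. Your filter could hide fragile nucleosomes, a particular concern at CTCF sites.

5. Cluster on the control's central signal, then display both sets for those same groups under both treatments. Some groups may respond differently.

6. Do REST ChIP in control and knockdown cells, plus H3 ChIP after mild and stronger digestion, before identifying the peak or reporting REST loss. Central H3 that drops with stronger digestion points towards fragile nucleosomes. Arrays alone cannot show binding, as they may outlast the central signal.

The ranges rest on a single protocol and cell line, and nobody should assume the particle's identity from them. Groups using crosslinking report conflicting results, so let steps 2 and 6 decide whether this applies to your cells.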